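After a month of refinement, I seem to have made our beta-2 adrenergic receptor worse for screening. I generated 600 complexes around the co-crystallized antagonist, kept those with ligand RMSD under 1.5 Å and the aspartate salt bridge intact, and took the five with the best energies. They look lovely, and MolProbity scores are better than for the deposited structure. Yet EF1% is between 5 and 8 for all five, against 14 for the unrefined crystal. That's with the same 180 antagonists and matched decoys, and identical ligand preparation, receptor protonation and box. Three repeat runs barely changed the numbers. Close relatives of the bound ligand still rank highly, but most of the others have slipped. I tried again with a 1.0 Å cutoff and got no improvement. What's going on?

You have most likely overfitted the pocket to one ligand, and your pose filters may have discarded better screening models. Refinement packs side chains around that antagonist, and choosing the best energies favours the snuggest fits, so its relatives still dock while other chemotypes lose room. Ligand RMSD and MolProbity don't measure the ability to recognise different binders, and a tighter cutoff just selects for the same thing.

To check, overlay the five models on the crystal and drop in the crystal-docked poses of about 20 antagonists that slipped, without redocking.

- If they clash with a few side chains, that confirms overfitting. Restore those crystal rotamers and rescreen.

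- If the whole pocket has contracted or the helices have drifted, the refinement was too free. Repeat it with the backbone restrained.

- If they fit but lose hydrogen bonds, check Asn312 and the hydroxyls of Ser203, Ser204 and Ser207, which can reorient even with identical protonation, and reset them.

Your month may still pay off, so before refining again, go back to all 600 models and drop both the RMSD and Asp113 salt bridge filters. Screening uses the empty pocket, and one shaped around a flipped pose, or a pose missing that contact, can suit other antagonists well. Such poses aren't necessarily real or better, so let the benchmark decide.

Take the best 30 to 50 by equally weighted, normalised docking and protein-quality scores. Cluster them by interaction fingerprint (the ligand's contact types at each residue), starting at a Jaccard distance of 0.6 and adjusting to get a handful of clusters. Test each cluster's best scorer, including singletons, and all members of small clusters if affordable. Split the antagonists by scaffold, rank the models by enrichment on two thirds, and test the winners against the crystal on the remainder. Use logAUC or BEDROC and count the chemotypes recovered, since EF1% is noisy on small sets. Leave out close relatives of the bound ligand when ranking, as they hide the bias.

Then try two to four complementary models together with the crystal, normalising scores within each receptor before merging. If that doesn't help, refine separately around three or four dissimilar antagonists, or add other inactive-state beta-2 structures.

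Should nothing clearly win on the held-out compounds, screen with the unrefined crystal. An EF1% of 14 is already good, and refinement often fails to improve on a good experimental structure.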